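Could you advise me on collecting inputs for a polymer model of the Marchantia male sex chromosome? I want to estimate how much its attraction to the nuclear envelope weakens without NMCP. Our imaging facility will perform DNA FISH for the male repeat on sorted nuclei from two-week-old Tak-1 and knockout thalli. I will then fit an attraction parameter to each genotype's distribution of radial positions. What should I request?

Above all, request 0.1% formaldehyde for both genotypes. Ordinary fixation yields Tak-1 positions but no knockout signal, leaving you without a mutant distribution to fit. The weaker fixative makes that locus visible.

Ask the facility to do the following:

1. Dilute 125 µL of 16% formaldehyde to 20 mL, and fix both batches of thalli under matching conditions before preparing nuclei.
2. Confirm that nuclear outlines survive and that Tak-1 still favours the periphery.
3. Supply the detection rate among intact nuclei along with the coordinates, since missed loci could skew your distributions.
4. If the knockout has no signal, probe spreads from thalli fixed in 3:1 ethanol and acetic acid (4°C, 30 minutes), including Tak-1. These can confirm the repeat's presence but provide no coordinates for your model.

Your parameters will describe lightly fixed nuclei, and how closely those reflect living mutant chromatin remains uncertain. Treat unlabelled nuclei as missing observations, and fit both parameters exclusively to the 0.1% data.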